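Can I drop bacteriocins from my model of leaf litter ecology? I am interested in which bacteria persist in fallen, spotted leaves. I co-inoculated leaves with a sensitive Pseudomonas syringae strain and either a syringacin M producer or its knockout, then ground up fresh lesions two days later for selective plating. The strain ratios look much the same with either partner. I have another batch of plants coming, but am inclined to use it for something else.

Calling the bacteriocin irrelevant now would miss an effect that can emerge after the tissue dries and is wetted again, as litter does. In fresh lesions, most syringacin M is probably still inside its producers. Drying frees it, apparently from dying cells, and suppression shows as the survivors multiply. Boosting expression with UV or mitomycin C is unlikely to substitute for that release.

With your next batch, excise lesions two days after co-inoculation and plate some immediately. Keep the others for two days in a sealed chamber above saturated MgCl₂, which gives about 33% relative humidity. Then mist them and allow two days at 100% humidity and 25°C before counting both strains.

Divide producer CFU by sensitive CFU at each sampling, and do likewise for the knockout. A bacteriocin effect appears as a rise in the producer's ratio, perhaps tenfold, while the knockout's holds steady. The knockout is essential because drying kills bacteria by itself.

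Evidence in plants is limited to one strain pair in detached lesions, so test your own material before generalising to field litter.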